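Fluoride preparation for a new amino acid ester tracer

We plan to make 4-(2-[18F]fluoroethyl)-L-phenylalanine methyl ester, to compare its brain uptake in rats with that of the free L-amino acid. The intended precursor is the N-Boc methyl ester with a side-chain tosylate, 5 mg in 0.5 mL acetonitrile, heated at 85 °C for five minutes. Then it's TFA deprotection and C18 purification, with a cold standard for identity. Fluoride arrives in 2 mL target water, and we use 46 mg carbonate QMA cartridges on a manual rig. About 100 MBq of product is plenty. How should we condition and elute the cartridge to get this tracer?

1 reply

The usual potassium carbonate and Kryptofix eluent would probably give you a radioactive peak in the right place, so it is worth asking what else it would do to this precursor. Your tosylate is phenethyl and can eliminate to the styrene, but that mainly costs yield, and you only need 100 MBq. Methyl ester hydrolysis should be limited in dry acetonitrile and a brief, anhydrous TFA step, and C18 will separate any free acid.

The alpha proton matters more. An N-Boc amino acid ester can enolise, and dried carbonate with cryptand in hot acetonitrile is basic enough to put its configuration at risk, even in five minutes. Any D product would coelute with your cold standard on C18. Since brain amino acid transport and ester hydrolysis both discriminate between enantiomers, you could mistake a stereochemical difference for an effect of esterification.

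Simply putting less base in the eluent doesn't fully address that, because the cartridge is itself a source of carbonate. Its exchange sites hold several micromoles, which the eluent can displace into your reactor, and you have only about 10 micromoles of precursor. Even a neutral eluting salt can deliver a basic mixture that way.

So should the fix lie in the precursor instead? A methyl ester does little to shield that proton, and some base will reach the vial regardless. I couldn't work out the size of the loss from that, but measurements on similar compounds indicate that N-Boc methyl esters largely racemise even with a neutral tosylate eluent. Bicarbonate conditioning is no rescue, as it tends to raise that eluate's pH. N-trityl with a tert-butyl ester holds up far better, though the evidence covers few compounds.

I would make that bulkier precursor and develop a methyl esterification to follow labeling and deprotection. It also gives you the free acid for your comparison. For the cartridge, use just a 2 mL water rinse, trap the fluoride, wash with 0.5 mL dry methanol, and elute with 4 mg tetrabutylammonium tosylate in 0.5 mL methanol. Evaporate and label in acetonitrile. As the route is new, confirm the final ester's configuration on chiral HPLC against a racemic reference before dosing.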